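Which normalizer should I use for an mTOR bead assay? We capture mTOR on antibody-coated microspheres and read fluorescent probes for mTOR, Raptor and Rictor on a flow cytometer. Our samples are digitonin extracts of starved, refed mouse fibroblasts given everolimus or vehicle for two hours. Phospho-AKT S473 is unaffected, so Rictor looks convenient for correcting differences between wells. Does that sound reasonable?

Partner fluorescence reports associations that outlast extraction, and these can change while kinase output holds steady. Two hours of everolimus can lower both Rictor and Raptor on your beads despite normal phospho-AKT, so dividing by Rictor could hide the effect.

Subtract background, divide each partner's fluorescence by the mTOR signal, and express that ratio relative to vehicle. Anticipate a decline in both. Verify it with a denaturing IP-Western, because a masked epitope also dims native probes and this behavior has been characterized in few settings.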